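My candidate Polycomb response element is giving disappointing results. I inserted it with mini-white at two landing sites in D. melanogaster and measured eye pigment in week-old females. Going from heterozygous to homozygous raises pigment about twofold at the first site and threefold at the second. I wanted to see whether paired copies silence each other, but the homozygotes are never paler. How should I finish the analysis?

Darker homozygotes can still be silenced. At some sites, mini-white alone gains far more than twofold, so both of your increases could fall well short of baseline.

Place the fragment-free reporter at each site, and measure both zygosities alongside your test flies, matching age and sex. For each site, compute (test heterozygote / test homozygote) / (empty heterozygote / empty homozygote), including uncertainty from all four values. A score clearly above 1 indicates pairing-sensitive silencing, and one near 1 indicates little or none. Without those controls, the question remains open.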